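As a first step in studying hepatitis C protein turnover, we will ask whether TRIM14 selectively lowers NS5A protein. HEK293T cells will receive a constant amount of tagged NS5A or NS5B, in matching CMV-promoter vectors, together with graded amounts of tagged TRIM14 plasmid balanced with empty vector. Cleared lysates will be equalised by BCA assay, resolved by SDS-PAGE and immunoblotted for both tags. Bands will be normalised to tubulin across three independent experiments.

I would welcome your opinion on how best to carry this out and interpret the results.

Let's draw the path from plasmid to band: transcription, translation, survival, extraction. Could TRIM14 plasmid simply reduce NS5A mRNA? Co-transfected plasmids can compete for expression machinery, and empty vector doesn't reproduce the burden of making a protein. But NS5B shares the promoter and backbone, so general suppression should lower both. To fake selectivity, we'd need an effect specific to the NS5A transcript, which is much less likely, and even that would still lower NS5A protein, which is all we're asking so far.

Next, we discard a pellet, and NS5A associates with membranes. A substantial fraction would have to become insoluble to mimic loss. That is unlikely with a strong detergent buffer such as RIPA, and blotting one pellet at the top dose would settle it.

So we can run this as planned. We keep total DNA constant, harvest at one time between 24 and 48 hours, and use distinct tags because TRIM14 and NS5A run close together. We aim for comparable, unsaturated NS5A and NS5B signals and plot each, normalised to tubulin, against its own zero-TRIM14 lane. If NS5A falls with dose while NS5B holds, we have selective lowering. If both fall, we suspect general suppression. Calling it degradation comes later, with mRNA measurements, a cycloheximide chase and inhibitor rescue.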